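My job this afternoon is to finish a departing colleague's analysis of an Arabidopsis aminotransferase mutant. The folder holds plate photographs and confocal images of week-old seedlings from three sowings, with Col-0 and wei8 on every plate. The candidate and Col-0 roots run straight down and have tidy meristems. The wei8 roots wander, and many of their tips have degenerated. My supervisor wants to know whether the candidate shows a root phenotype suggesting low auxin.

Before writing a negative result, I need to know that a mild defect could have appeared. Weak biosynthesis mutants can pass for normal, especially on horizontal plates kept in the light. Had wei8 resembled Col-0, I would have repeated the work on upright plates with three dark days followed by four light ones.

Here, though, wei8 is plainly defective on the very plates that hold the candidate. The conditions were already revealing a modest auxin shortage, so I can analyze these images in the ordinary way.

I'll trace each root for length and divide its vertical drop by that length to describe its direction. With the filenames masked, I'll measure meristems and tally the degenerated ones. Then I'll compare the candidate with Col-0 within each sowing and report the differences with their uncertainty, copying the orientation and lighting from the growth records.

If the numbers agree with the pictures, I'll say that the candidate has no detectable seedling root defect under conditions that expose wei8. That leaves room for a subtler role, or one in another organ or stage.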